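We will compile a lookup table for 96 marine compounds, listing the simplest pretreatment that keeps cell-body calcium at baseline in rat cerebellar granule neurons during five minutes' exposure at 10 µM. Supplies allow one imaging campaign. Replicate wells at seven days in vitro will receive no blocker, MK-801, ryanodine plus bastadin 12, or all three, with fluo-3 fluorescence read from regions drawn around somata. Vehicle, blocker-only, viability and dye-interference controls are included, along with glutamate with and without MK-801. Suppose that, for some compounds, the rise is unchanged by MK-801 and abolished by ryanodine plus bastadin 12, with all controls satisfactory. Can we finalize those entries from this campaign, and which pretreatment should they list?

We start with what an entry claims: that a given pretreatment, the simplest of those on offer, keeps somatic calcium at baseline for five minutes at 10 µM in these neurons. For the compounds in question, no blocker fails, MK-801 fails, and ryanodine plus bastadin 12 works. Adding MK-801 to the pair would only make it more complicated.

Could the flat trace be misleading? The pretreatment might itself shift resting calcium or fluo-3 fluorescence, so that treated wells start from a different baseline, but the blocker-only wells compared with vehicle would show that. Dead cells and optical artifacts could also hide a rise, but the viability and dye-interference controls are satisfactory. MK-801 might have been inactive, making us pass over a simpler option, but its block of the glutamate response rules that out.

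We should also consider what else the pair changes. It might alter the filling of calcium stores or act somewhere besides ryanodine receptors, so abolition of the rise would not prove that a marine compound acts directly on those receptors. A small influx amplified by calcium-induced release could give the same pattern, and signals might persist in neurites outside our regions. These possibilities would matter if we were assigning targets or claiming protection of the whole neuron. Our table records only what keeps the cell body at baseline, and that stays true under each of them.

Finally, either ryanodine or bastadin 12 might suffice alone. Our design treats the pair as one of four pretreatment options, however, and choosing it makes no claim that both components are necessary.

None of these risks undermines the entries as defined. We can finalize them from this campaign and list ryanodine plus bastadin 12, without MK-801, as the simplest effective pretreatment tested.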